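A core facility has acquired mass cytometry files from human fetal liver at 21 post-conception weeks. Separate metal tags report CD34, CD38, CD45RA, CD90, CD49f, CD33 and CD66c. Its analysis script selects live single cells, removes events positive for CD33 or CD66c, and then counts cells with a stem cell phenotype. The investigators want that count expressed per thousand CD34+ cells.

Each metal signal reflects bound antibody, so the script removes cells according to antigen abundance, whatever their developmental potential.

Let S be the number of CD34+CD38−CD45RA−CD90+CD49f+ cells before exclusion. Let a be the fraction of them positive for CD66c, b the fraction positive for CD33, and j the fraction positive for both. Counting double positives only once gives a loss L = a + b − j. The script therefore reports S(1 − L).

That approximates S only when L is near zero. Yet L is at least as large as the greater of a and b, and both antigens are broadly distributed over CD34+ cells in mid-gestation liver. Neither term can be presumed small.

It follows that the analyst should gate the stem phenotype first, set cutoffs using Fc-blocked fetal metal-minus-one controls, and measure a, b and j per donor. Unless L is negligible, remove the exclusion and report 1,000 × S divided by all live CD34+ singlets.

Support for this expression pattern is narrow, so check doubtful signals by titration and another clone. The count describes phenotype and does not establish engraftment.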